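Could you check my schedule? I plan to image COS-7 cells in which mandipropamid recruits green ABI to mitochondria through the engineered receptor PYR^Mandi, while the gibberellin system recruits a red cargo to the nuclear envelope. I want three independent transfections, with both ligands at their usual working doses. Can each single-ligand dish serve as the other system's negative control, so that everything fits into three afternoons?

Your controls depend on an engineered receptor ignoring a ligand, and supposedly silenced proteins can answer a strong stimulus. The damage sensor p53, though restrained by viral large T protein, probably does so when DNA damage is severe.

For that to matter here, one ligand must have some hold on the other receptor. PYR^Mandi derives from an abscisic acid receptor, and the ester ABA-AM weakly activates it at 5 µM, dropping below 10% near 200 nM. Mandipropamid doesn't detectably return the favour.

Your second ligand, however, is gibberellin, and the gibberellin and mandipropamid systems are orthogonal. Keep your doses, share the controls, and run one transfection each afternoon.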